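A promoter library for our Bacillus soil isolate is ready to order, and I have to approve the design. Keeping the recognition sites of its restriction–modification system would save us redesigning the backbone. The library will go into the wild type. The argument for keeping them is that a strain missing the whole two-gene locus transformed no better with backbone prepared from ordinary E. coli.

Colony counts reflect all barriers together, and deleting a methyltransferase can awaken a nuclease that attacks methylated plasmid. Equal counts could therefore hide restriction strong enough to shrink our library.

Before approving, I need transformants per microgram for an endonuclease-only mutant divided by those for wild type, using unprotected backbone. The sites stay if that ratio is tightly around one.

Whether our deletion strain swapped barriers is unknown. I'll check whether it favors its own plasmid over wild-type and E. coli preparations, and whether restoring the methyltransferase narrows that gap.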